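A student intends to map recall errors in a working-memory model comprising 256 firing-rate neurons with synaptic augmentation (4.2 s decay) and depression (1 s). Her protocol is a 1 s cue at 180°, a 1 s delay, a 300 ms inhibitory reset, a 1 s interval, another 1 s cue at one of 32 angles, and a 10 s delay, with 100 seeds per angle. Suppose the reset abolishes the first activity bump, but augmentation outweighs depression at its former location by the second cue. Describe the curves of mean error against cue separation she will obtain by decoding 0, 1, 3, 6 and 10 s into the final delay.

She will obtain S-shaped curves, resembling the derivative of a Gaussian, with errors directed towards the first cue. Mean error is zero at zero separation, peaks with opposite signs at intermediate separations on either side, and returns to zero by ±180°. The curve is nearly flat at 0 s, grows through 1 and 3 s, and levels off between about 6 and 10 s.

Residual augmentation strengthens recurrent excitation around the old location. The second cue initially pins the new bump in place, but once it ends, the bump drifts towards the strengthened synapses. Coincident cues give no sideways pull, and distant bumps barely overlap the trace.

Later readouts are also further from the first trial, but could elapsed time itself explain the growth? Time alone weakens the trace, and every readout shares the same interval between trials, so growth must come from drift accumulated while the memory is held. That drift slows as the old augmentation falls to roughly a quarter of its starting value by 6 s and the new bump augments its own synapses, leaving the accumulated displacement in place.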